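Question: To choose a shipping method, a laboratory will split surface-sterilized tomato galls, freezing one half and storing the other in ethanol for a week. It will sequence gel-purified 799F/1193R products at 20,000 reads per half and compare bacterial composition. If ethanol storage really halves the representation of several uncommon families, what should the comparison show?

Model answer: The experiment seeks a change within a small fraction of the extracted DNA. Precision depends on the counts belonging to that fraction, and when other material is counted alongside it, real differences can sink into sampling noise.

The other material here is tomato organelle DNA. If just 1% of reads were bacterial, a family falling from 1% to 0.5% of the community would go from about two reads to one. The comparison would probably show nothing, and ethanol would wrongly be approved.

This outcome is possible rather than certain, as laboratories report mixed success. The same chloroplast-discriminating V5–V7 primers and gel step that can virtually clear poplar or olive libraries of host can leave gall libraries more than 90% plant.

The laboratory should first sequence a few galls and identify the reads. If host sequences prevail, it should supplement the first PCR with 3′ C3-spacer blocking oligos matched to the rRNA genes of the organelles found. Suppressing both chloroplast and mitochondrial products can lift the bacterial share some twentyfold. After confirming the gain on blocked and unblocked libraries, it should amplify both halves identically and set its depth from the lowest bacterial fraction, expecting most reads still to be host.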